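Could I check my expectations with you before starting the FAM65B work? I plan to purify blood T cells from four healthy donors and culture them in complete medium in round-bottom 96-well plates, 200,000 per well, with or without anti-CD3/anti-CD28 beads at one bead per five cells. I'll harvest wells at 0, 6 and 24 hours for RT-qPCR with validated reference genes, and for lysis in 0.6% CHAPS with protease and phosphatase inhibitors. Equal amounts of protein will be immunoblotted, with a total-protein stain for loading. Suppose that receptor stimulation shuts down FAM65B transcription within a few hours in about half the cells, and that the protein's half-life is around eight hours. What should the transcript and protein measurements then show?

The first thing I notice is that FAM65B is tied to T-cell quiescence, so moving cells from blood into medium could shift its level without any receptor stimulation. That would mislead you if you only compared stimulated cells with time zero. But you have wells without beads from the same donors, in the same medium, harvested at the same times. Both arms share the effect of culture, and it would have to nearly abolish expression to hide a response, which I have no reason to expect. Express each stimulated sample relative to its time-matched unstimulated partner and that is dealt with.

For the transcript, half the cells stop making it while the rest carry on, so the ratio should head towards about 0.5. If the mRNA turns over within a couple of hours, you'll see much of that fall by 6 hours, perhaps to 0.6 or 0.7, and it should be near 0.5 at 24 hours. That is roughly one extra qPCR cycle.

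The protein will lag. Suppose synthesis effectively stops at around 3 hours. At 6 hours, the responding cells still hold about three quarters of their protein, so the whole well reads roughly 0.9, which a blot will struggle to distinguish from control. By 24 hours, they have gone through about two and a half half-lives and retain a sixth or so. Averaged with the unchanged half, that gives roughly 0.6. Lingering mRNA would push this a little higher, while growth of the activated cells would pull it somewhat lower in lanes loaded by equal protein.

So expect the transcript to fall first and level off near half, with the protein barely changed at 6 hours and clearly reduced at 24. The band should remain visible because the nonresponding cells keep making it. Your design is suited to showing that pattern.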